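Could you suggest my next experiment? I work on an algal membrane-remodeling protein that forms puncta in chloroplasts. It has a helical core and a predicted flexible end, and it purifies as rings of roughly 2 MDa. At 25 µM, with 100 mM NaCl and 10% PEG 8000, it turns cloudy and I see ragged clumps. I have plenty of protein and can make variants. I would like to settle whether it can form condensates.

Take the rings apart before you crowd them. Assembly may lock up the flexible regions needed for condensation, so your clumps could be a false negative.

1. Titrate urea, measuring size by light scattering and folding by circular dichroism. Take the lowest concentration that dissociates the rings and spares the core, since urea also weakens condensation. Some helicity will probably go with the rings. If the core unfolds first, abandon this route.

2. Add urea before PEG and salt, and keep it present so that rings cannot re-form. If you need 3 M, premix 50 µM protein in 4 M urea, checking that the core tolerates this. Add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG. Buffer both with 20 mM HEPES at pH 7.6.

3. Alongside it, prepare protein in buffer, in urea alone, and in PEG with salt. Image after fifteen minutes at room temperature, because cloudiness cannot distinguish clumps from droplets.

4. Test a ring-defective variant without urea. Droplets there point to disassembly, rather than denaturation, as the cause.

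A positive result shows a capacity to condense. The chloroplast puncta will need their own tests.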